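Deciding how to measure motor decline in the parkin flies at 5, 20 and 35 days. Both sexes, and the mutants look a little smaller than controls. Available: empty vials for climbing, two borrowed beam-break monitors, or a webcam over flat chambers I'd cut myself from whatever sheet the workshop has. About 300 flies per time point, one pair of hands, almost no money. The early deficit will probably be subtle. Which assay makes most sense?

I'd use climbing, filmed with the webcam. It makes flies perform near their limit, which tends to expose parkin deficits, and one person can test 300 in a day. Score height climbed, since pass or fail at a line loses subtle differences.

Use ten flies per vial, sexes separate, giving seven or eight vials per sex for each of two genotypes. Tape two empty vials mouth to mouth for extra height, and rack six columns against a lit background with a ruler. Let them settle for ten minutes, tap down three times, and measure heights in Fiji at four seconds. Pilot that timing so controls haven't reached the top. Average five trials a minute apart, and treat the vial as your replicate.

Mix coded genotypes within each rack so they share the same tap. Keep time of day and temperature constant, and avoid CO2 for at least 24 hours beforehand. Smaller flies may climb more slowly anyway, so measure thorax length in a subset and test whether the genotype gap widens with age. Rear spare mutants, because fewer will reach day 35.

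Flat chambers are the better fallback if old mutants barely climb or you need speed and bout structure, though body size can bias detection. Cut them all from 3 mm sheet, because a 2 mm ceiling alters walking, probably more in bigger flies, and could mimic a sex or genotype difference. The beam monitors suit sleep and daily rhythms, but are too coarse for this.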